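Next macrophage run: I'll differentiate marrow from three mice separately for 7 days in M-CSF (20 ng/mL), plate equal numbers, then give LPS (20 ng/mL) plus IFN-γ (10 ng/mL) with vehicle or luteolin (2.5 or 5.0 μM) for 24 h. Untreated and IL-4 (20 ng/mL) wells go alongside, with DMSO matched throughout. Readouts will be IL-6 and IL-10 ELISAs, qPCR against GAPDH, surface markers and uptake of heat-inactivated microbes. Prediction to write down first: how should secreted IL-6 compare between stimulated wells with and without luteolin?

LPS plus IFN-γ should drive strong IL-6 secretion over 24 h, while untreated and IL-4 wells should stay near the bottom of the assay. Luteolin dampens NF-κB, AP-1 and STAT signalling, which support this response, so it should reduce IL-6 transcription and the amount accumulating in the medium. Matched DMSO takes the solvent out of the comparison.

Could IL-6 fall simply because luteolin kills the cells? A substantial drop would need a sizeable fraction to be lost or damaged early, since much of the IL-6 is made in the first half of the incubation. Luteolin toxicity in macrophages over a day generally takes roughly tens of micromolar, and my top dose is 5 μM. Any stress from LPS and IFN-γ themselves is shared by the vehicle wells. Toxicity is therefore an unlikely explanation at these doses, and the planned qPCR should show IL-6 message falling relative to GAPDH, as expected for less production per cell.

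I'll dilute the supernatants into the ELISA's working range and compare each dose with the stimulated vehicle wells from the same mouse, giving three biological replicates.

My prediction is that luteolin will lower secreted IL-6 through a real, partial suppression of the inflammatory response. Levels should be highest with vehicle, lower at 2.5 μM and lower again at 5.0 μM, while staying above the untreated and IL-4 wells.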